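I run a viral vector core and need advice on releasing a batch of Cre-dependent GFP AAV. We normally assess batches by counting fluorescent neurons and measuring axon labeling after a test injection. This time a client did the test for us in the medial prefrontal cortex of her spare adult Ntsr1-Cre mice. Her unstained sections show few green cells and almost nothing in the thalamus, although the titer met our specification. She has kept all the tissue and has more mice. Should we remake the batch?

Most people would raise the dose or remake the virus, but a good batch can give exactly this picture. In prefrontal cortex, Ntsr1-Cre GN220 can label relatively few layer 5a neurons that densely innervate the nucleus accumbens, with no layer 6 labeling. A line listed as GN209 can instead label mainly layer 6 corticothalamic neurons and scattered layer 5 cells. Findings differ between labs, and it is untested whether the founder is responsible, so her colony needs its own check.

1. Get the exact line designation from her records.
2. Inject this batch into primary motor cortex of separate mice from that colony. This matters most for your decision, because a conventional layer 6 band with thalamic axons argues against a faulty virus or line.
3. Stain the saved sections for GFP. Unstained tissue hides fine axons and some cell bodies.
4. Identify prelimbic cortex by its parvalbumin-poor layer 2/3, then count green cells against calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). Layer 5a separates the calbindin and Ctip2 bands. With very few cells, an empty thalamus says little.
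5. Scan the whole brain at 300-micrometer intervals, making sure to cover accumbens as well as thalamus. Calbindin outlines accumbens, and tyrosine hydroxylase outlines the ventral tegmental area, which the layer 5a cells should avoid.
6. Measure axon length per imaged volume, and report ratios between targets in the same brain.
7. Before she assigns a projection class, have her confirm it by retrograde tracing. Accumbens-projecting cells should lie mostly in layers 2/3 and 5a, but roughly a fifth express Ctip2, so markers cannot settle the matter.

Release the batch if the motor cortex test meets your usual criteria. For future batches, specify a test site where the line's pattern is established.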